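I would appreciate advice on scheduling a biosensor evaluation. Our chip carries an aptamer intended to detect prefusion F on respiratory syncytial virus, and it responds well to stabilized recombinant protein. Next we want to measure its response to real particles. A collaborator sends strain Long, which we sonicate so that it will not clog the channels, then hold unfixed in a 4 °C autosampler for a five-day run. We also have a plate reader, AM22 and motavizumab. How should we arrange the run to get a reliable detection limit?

The five days in the autosampler stand out, especially after sonication. F on untreated particles can refold irreversibly, leaving plenty of protein but little of your target. In strain A2, sonicated stocks tend to start low, and three days of refrigeration removes nearly all prefusion signal. A good chip could thus appear insensitive. These expectations come from limited A2 work, so establish how Long behaves.

**Measure the target independently.** In a sandwich ELISA, capture F with an antibody that leaves both detector sites free. Titrate the particles and your recombinant standard together. For AM22 and motavizumab separately, find the standard concentration and sample dilution factor that give the same linear-range absorbance, and multiply them. The first product divided by the second is the relative prefusion level.

**Change the supply.** Your collaborator should compare harvest times by this ratio, starting at roughly 60 hours after infection, and measure each immediately. Replace sonication with cold scraping and clarification. Run any unfixed sample on its collection day.

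**Fix at the source for longer runs.** Fixative only holds what remains, so it must go onto fresh particles. Try a formaldehyde series spanning 0.01–0.3%, plus an untreated tube, for 12–24 hours at room temperature. The low end is likely to allow decay and the high end to eliminate antibody binding. Select the middle of the interval that keeps both the ratio and total F high, perhaps near 0.05%. Distinguish formaldehyde from formalin in your records.

**Store it carefully.** Dialyze into about 550 mM NaCl, because low ionic strength may encourage refolding, and freeze at −80 °C. Inactivation needs its own verification.

**Rehearse the five days.** Follow fresh, aged and fixed aliquots in your running buffer. If AM22 weakens on particles but not on the standard, while motavizumab holds, prefusion F is being lost. If both weaken, look for overfixation, antigen loss or poor capture. Check also that your aptamer binds fixed F before calculating a detection limit.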